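Under the electron microscope, cells making a defective Gag protein can show broad membrane patches where non-infectious virus-like particles ought to be. Their culture fluid still yields plenty of pelleted Gag, probably on shed membrane, so anyone trusting the pellet would think that particles were forming normally.

Or take a thin chitosan coating on gold. Treat it with more thiol and its sulfur signal climbs, suggesting better grafting, although the film is thinning and much of that sulfur sits on the metal. Each measurement lumps the wanted thing together with something else. Now to your project.

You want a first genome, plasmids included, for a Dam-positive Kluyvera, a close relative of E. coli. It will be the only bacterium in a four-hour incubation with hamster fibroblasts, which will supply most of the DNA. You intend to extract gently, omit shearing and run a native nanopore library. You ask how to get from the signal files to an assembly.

If you just subtract the hamster reads, you too will have a lumped total, and it will flatter the component you care about. Unplaced hamster repeats would be your shed membrane or your metal-bound sulfur. I can't say how many there will be, but their human counterparts can snarl an E. coli assembly and emerge as convincing plasmids.

Please don't accept a read as bacterial just because it won't align. Require Dam 6-methyladenine as well, which mammals lack and you can call with no Kluyvera reference. Use a basecalling model for it, and keep the MM and ML tags. Among non-host reads, try selecting those with three or more confidently called Dam sites, at least half modified. Estimate depth from these and assemble them, with a parallel assembly of all non-host reads to see what the filter changes.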